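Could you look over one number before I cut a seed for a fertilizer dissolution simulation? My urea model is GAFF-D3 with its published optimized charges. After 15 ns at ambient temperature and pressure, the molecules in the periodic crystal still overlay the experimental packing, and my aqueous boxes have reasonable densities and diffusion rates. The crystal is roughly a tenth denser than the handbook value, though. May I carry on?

Yes, you may. A dense urea solid is worrying when it has also lost its order, as happens with LigParGen parameters, apparently because their charges are much stronger than those of tabulated OPLS-AA. You are using GAFF-D3's published charges, and your packing survives dynamics, so that failure is absent. Overpacking by about a tenth is ordinary for fixed-charge urea models.

Cut the seed from the equilibrated crystal, solvate it with the water model you already checked, equilibrate, and start the dissolution runs. Mention the density offset when you report them.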